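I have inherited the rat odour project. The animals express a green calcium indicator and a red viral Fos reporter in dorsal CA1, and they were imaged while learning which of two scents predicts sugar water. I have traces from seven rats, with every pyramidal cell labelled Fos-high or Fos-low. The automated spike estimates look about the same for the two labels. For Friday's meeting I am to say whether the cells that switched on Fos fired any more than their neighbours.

Before I answer, I need to know whether a spike produces the same fluorescence in both groups. In mouse CA1 slices it does not. Fos-induced pyramidal cells give smaller transients per action potential, although their kinetics and intrinsic electrophysiology resemble those of non-induced cells. If our rats are similar, shared inference settings undercount Fos-high spikes, and our tie hides extra firing or a different spike pattern. Imaging more rats would leave that error intact.

The slice evidence is narrow and the mechanism is unknown. With another species and reporter, I cannot assume even the direction, so I will request a calibration.

1. We will image neighbouring induced and non-induced cells under current clamp, in slices from rats given our usual viruses.
2. We will evoke counted spikes, singly and in bursts, and compare peak ΔF/F, integrated ΔF/F and decay at every count.
3. I will compute g = (Fos-high integrated signal per spike) / (Fos-low integrated signal per spike).
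4. If signal grows roughly linearly with spike count, I will take the high-to-low ratio of integrated ΔF/F per second during the task and divide it by g, carrying through the uncertainty across rats. A hypothetical g of 0.8 would turn equal signals into 25% more spikes. If g depends on spike count, I will give a range.
5. I will add noise to the calibration traces to match the task recordings, run our software, and compare the fraction of spikes recovered in each group. Its threshold could discard small transients and deepen an undercount.

Meanwhile, I can plot transient rate, amplitude, duration and integral separately, since counting events would overlook longer transients. On Friday I will say that inferred rates are similar, but that Fos-high cells may fire more if our preparation behaves like mouse slices. Telling spike number from pattern during the task will take electrophysiology.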